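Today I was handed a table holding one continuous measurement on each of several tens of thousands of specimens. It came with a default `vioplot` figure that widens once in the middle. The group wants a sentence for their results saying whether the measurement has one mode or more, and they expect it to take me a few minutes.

I need to run `diptest::dip.test(x)` before writing anything, checking that heavy rounding will not distort it. If p is small, I have evidence against unimodality and the figure cannot cancel it.

The sample size tempts me to trust the picture. Yet this function can show one bulge at such sizes when equal groups sit around 2.5 within-group SD apart. Calculating a textbook bandwidth would give me false comfort, since the package may smooth quite differently.

I also want another view, so I will compare `DataVisualizations::MDplot` with `geom_violin` and discount tiny wiggles. A Gaussian built from the median and IQR/1.349 will help me spot shoulders, which I can only call suggestive.

What if everything looks single-peaked? I must then know what I could have missed, because the rough limits depend on software and group balance. I will simulate one group and pairs 2 to 3 SD apart at our sample size, about 100 times each. My sentence will say "no evidence of multimodality" and give the test, the plotting function and the detectable separation.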